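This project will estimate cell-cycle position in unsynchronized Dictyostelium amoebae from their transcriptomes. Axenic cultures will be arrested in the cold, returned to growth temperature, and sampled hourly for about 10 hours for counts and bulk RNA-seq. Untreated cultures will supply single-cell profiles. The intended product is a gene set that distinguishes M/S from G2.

Primary contrast. We will compare the approach to the second division, provisionally 5–7 hours, with the growth phase at 3 hours. Hours 0–2 will be excluded. Although more synchronous, the first division poorly reproduces normal M/S expression. Transcription also runs ahead of division, so samples centered on that wave capture growth genes and can invert the signature.

Window selection. Adequately detected genes will be scaled to percentages of their normalized time-course totals. Those with a maximum more than 1.5 median absolute deviations above their median will be grouped by peak hour. Separately, we will cluster the single cells and obtain markers (AUC above 0.8) for the cytokinesis and translation clusters. Hypergeometric overlaps, with jointly measured genes as background, will determine the final windows. Annotation cannot decide this, since hour 1 also looks mitotic.

Gene selection. Members must peak within the M/S window and be significantly higher there than in the reference.

Validation. This contrast has not been benchmarked as a classifier. Because agreement with our clusters would be circular, we will test it with a PCNA reporter.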